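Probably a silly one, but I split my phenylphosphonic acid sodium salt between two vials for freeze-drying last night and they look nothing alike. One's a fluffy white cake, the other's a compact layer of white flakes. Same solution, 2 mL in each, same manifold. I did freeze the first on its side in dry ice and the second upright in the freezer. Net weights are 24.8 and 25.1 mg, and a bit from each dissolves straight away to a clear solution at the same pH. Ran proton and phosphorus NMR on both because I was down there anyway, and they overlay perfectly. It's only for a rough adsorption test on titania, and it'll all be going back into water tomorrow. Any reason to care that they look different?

No, both are fine to use. The matching weights, pH and spectra show that you have the same material in each vial, and 0.3 mg is within ordinary pipetting and weighing variation.

The appearance comes from how you froze them. The solid left after freeze-drying is essentially a cast of the spaces between the ice crystals. A thin layer frozen quickly in dry ice forms small crystals and leaves a fine, fluffy cake. Slow freezing upright grows larger crystals, which push the salt into thicker sheets that settle as flakes. That difference disappears on dissolving, so it can't affect adsorption on titania.

Keep the vials tightly capped overnight, then use either or pool them. Add the water directly to the vials and rinse them into your flask, since fluffy solids tend to fly off a spatula. If you ever want matching cakes, just freeze both on their sides in dry ice.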